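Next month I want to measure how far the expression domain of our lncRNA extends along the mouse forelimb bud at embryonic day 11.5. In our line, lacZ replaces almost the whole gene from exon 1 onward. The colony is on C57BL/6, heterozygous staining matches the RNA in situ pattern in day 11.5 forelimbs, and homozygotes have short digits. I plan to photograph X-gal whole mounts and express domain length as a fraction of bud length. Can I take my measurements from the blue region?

What matters most is to compare this exact allele's staining record with my intended use, and they agree. Its pattern matches the endogenous RNA in heterozygous forelimbs at day 11.5, which is the genotype, tissue and stage I will measure. I can use the blue region.

The design does remind me of Hotair. There, a near-complete lacZ replacement from exon 1 gives the knockout phenotype but fails to report, while a small replacement from exon 2 does both jobs. If short digits were my only evidence, I would need to validate the stain first. But exon 1 replacements give specific embryonic staining at many other mouse lncRNA genes, and mine has the direct RNA comparison behind it. Whatever is wrong with that Hotair allele, it gives me no reason to rebuild this one.

That leaves an ordinary staining job.

1. I will mate heterozygous males to wild-type females and count noon on the day of the plug as day 0.5.
2. I will dissect at day 11.5, count somites to match stages, and save yolk sacs for PCR.
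3. I will fix briefly, wash, and incubate in X-gal, keeping times and temperature constant so that the edge of the stain is comparable between batches. Wild-type littermates will go through alongside as the usual background control.
4. I will post-fix and photograph each forelimb at the same orientation and magnification.
5. I will apply one threshold to all the images, measure the stained domain and the whole bud along the same axis, and divide the first length by the second.
6. I will average left and right limbs within each embryo, then summarize across embryos while accounting for litter.

I am keeping the line as it is and setting up the matings.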